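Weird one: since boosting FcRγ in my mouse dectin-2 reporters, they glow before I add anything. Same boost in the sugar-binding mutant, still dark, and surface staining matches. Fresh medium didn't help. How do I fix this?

Your reporters are most likely detecting a real ligand in the culture. The dark, expression-matched mutant says the signal needs sugar binding, and extra FcRγ has probably made a weak stimulus visible. I'd turn FcRγ back down, using a lower MOI, a weaker promoter or a sort for modest expression, then choose clones by fold response and histogram separation across mannan doses. Brighter, more sensitive cells can distinguish doses less well.

There are two likely sources:

- The cells' own mannose-rich glycans are my first bet, since fresh medium wouldn't remove them. Plate washed cells across a tenfold density range. If GFP per cell rises with density, neighbours or released material are responsible, so keep cultures sparse and clear out dead cells.
- Serum glycoproteins come next, because fresh medium resupplies them. Compare another FBS lot and serum-free medium on the same plate, and switch if either is quieter.

Include wells with 25 mM mannose, which occupies dectin-2 without clustering it, and 25 mM galactose as a control. A drop with mannose alone supports recognition from either source. Check that it spares an unrelated stimulus, since mannose can affect metabolism.

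Allow two to three days for existing GFP to fade, and run the mutant alongside. If neither density nor serum matters, binding may be occurring on the same cell. Your fallback is then inducible FcRγ, another host line or your original reporters with plate-coated ligand to strengthen the response.

Don't rely on sorting dark cells alone, as they'll probably light up again or prove unresponsive. I'd also avoid blocking with mannan, which is itself an agonist. Keep the mutant as your specificity control, and freeze good clones early.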